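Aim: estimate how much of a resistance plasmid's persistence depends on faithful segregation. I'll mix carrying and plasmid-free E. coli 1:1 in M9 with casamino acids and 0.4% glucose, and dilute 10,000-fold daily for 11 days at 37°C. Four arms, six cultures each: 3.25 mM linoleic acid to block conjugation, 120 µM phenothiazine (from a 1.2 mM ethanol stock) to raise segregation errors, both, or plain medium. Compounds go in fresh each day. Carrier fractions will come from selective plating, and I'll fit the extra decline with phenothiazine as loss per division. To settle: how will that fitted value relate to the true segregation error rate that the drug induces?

Let's start with what the fit assumes. Serial transfer works for cultures that regrow fully each day, so a 10,000-fold dilution gives us 13.3 divisions, or about 146 overall. Reading decline as segregation also assumes that the drug leaves the relative growth of carriers and plasmid-free cells unchanged.

Now we check the medium. Getting 120 µM from a 1.2 mM stock is a tenfold dilution, so both phenothiazine arms contain 10% ethanol, about 1.7 M. E. coli slows markedly at around 4–5% and barely grows, if at all, at 10%. We need a doubling at least every 1.8 hours just to match the dilution. Starting from roughly 10⁹ cells per mL, no growth leaves 10⁵ after one transfer, ten after two and essentially none after three.

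Even with the solvent fixed, either compound could change the plasmid's fitness cost. In a 1:1 mixture, an extra 1% disadvantage per generation initially resembles 0.5% loss per division, enough to rival or swamp the segregation we're after.

As written, then, we should expect the phenothiazine cultures to wash out, and any fitted value will have no useful relation to segregation error. We need a much stronger stock, such as 120 mM in DMSO, giving 0.1% solvent, matched across all arms. We then confirm that the drug stays dissolved and cultures regrow daily. Finally, we measure relative fitness with marked competitors in each medium, and estimate loss separately from short, carrier-only cultures with conjugation suppressed.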